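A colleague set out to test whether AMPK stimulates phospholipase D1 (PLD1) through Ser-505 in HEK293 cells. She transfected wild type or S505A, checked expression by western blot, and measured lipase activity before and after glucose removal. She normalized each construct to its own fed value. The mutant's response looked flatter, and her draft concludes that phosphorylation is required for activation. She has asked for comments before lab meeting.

Repeat the experiment with S505Q, and establish that it works in fed cells before looking at starvation. Glutamine cannot be phosphorylated and reportedly leaves basal PLD1 activity intact, whereas alanine here reportedly eliminates it. An inactive lipase would give a flat response whatever the phosphate does, and setting every baseline to one conceals that defect.

The alanine failure rests on a single report without displayed data, so keep S505A in the baseline check. At matched expression, subtract empty-vector activity from each construct's activity, then divide each mutant's remainder by the wild-type remainder. Without the subtraction, endogenous lipase can make a dead construct seem functional. If that background dominates, silence endogenous PLD1 and use resistant constructs. Accept a fraction close to one within replicate variation, and reject one close to zero. The same side-by-side test should decide between alanine and glutamine at any new site.

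Then remove glucose and plot absolute activities as well as ratios. The draft's conclusion is supported if the functional mutant shows reduced phosphorylation and loses its response while AMPK still switches on.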